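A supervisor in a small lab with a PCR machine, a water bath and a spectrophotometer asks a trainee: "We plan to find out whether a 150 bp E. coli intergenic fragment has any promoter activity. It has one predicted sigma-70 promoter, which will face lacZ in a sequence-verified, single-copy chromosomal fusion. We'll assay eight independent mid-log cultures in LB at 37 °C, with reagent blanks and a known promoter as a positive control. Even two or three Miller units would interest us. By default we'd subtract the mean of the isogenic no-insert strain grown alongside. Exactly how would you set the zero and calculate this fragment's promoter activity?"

I need to know first whether two Miller units is measurable. With 0.5 mL of culture at an OD600 of 0.5 and a four-hour reaction, it gives an A420 of 0.12. That is readable, matched blanks cover spontaneous ONPG hydrolysis, and eight cultures should give a reasonably tight mean. A verified single-copy fusion removes my worries about orientation and plasmid number.

What does the no-insert strain measure, though? Its activity comes from upstream readthrough and stray initiation, translated from its own leader. I'd guess that amounts to a few units, depending on the construct. Inserting 150 bp can interrupt that transcription or change the message's stability and translation, without supplying any promoter. If a background of three units doubled, I'd report a promoter that wasn't there, and if it fell, I could miss a real one. Neither replication nor the positive control exposes that bias.

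I need a zero that keeps the fragment but disables initiation. With only one predicted promoter, I can change two or three bases in its −10 hexamer, including the conserved A at −11 and T at −7, without creating another plausible hexamer. This preserves length, junctions and nearly all of any readthrough transcript. It takes only PCR mutagenesis and the same integration and sequence verification as before.

I'd grow eight cultures of each fusion alongside the planned controls. For each, I'd calculate 1000 × (A420 − 1.75 × A550)/(minutes × mL of culture × OD600), using blanked readings. An unpredicted promoter would survive the mutation and cancel in the comparison, so if the mutant stayed well above the no-insert strain, I couldn't call the whole fragment inactive.

At two or three units, the default subtraction carries too much risk of confusing altered background with initiation. I'll set zero with the −10 mutant and report the intact fusion's mean minus the mutant's mean, with a 95% confidence interval incorporating both variances, as the activity of the predicted promoter.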